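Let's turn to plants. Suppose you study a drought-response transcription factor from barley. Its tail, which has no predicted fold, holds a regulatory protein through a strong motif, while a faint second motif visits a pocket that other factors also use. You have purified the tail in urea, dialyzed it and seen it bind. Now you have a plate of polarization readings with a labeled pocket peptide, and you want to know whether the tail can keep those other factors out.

A displacement reading reports only on the pocket where the probe sits. Overall binding mostly reports on the strong motif. So a tail can bind well and compete badly, and your purification may be the reason. Even without a domain, it may need a little structure to place both motifs at once, and taking the urea away doesn't guarantee that structure returns.

Before you conclude anything about barley, make the tail again, cold, with lysozyme and without denaturants. Make a version lacking the faint motif too. Measure overall affinities without washing, determine the probe's Kd, and repeat the competition.

Call total partner P, probe L, tail C and bound probe B. Free partner is R = Kd × B/(L − B), bound tail is X = P − B − R, and Kc = R × (C − X)/X. If the motifs cooperate, Kc lands near the overall dissociation constant, and the deletion weakens binding.

Does urea harm every such tail? The evidence is slim, and truly floppy linkers should be fine. Put both preparations on one plate and find out.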